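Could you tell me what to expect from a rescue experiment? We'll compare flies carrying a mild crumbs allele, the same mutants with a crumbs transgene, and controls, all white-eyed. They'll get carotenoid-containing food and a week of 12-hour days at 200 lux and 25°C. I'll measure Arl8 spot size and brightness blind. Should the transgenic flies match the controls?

They may, but so may the mutants without the transgene. You are testing a repair under conditions that may hardly exercise the broken part, and when demand is slight, repaired and unrepaired cells can both cope.

The Arl8 change depends on light and vitamin A, probably because spent rhodopsin strains degradation. Nobody knows the lowest intensity that works, but at 200 lux I'd suspect three similar groups, in which a useless transgene would look as good as an effective one.

Give them 2,100–2,500 lux at the vials for 12 hours daily, with completely dark nights. Your week falls within the ten days for which this mutant's retina stays intact on that schedule. Dissect all groups about six hours into the day, check rhabdomeres with phalloidin, and make sure that control Arl8 compartments line up in rows. Expect larger, brighter spots in the unrescued mutants, and score rescue only once you see them.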